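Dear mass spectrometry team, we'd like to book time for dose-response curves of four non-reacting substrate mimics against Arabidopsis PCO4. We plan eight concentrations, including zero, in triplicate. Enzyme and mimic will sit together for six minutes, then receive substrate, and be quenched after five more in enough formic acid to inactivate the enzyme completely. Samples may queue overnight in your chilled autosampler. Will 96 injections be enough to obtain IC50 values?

Thanks for the details. Continued turnover in the queue is what most users worry about, and your acid quench rules it out. The count depends more on an earlier step, where the enzyme is given a stand-in for its substrate ahead of the reaction. Such an encounter can change how well an enzyme works even after the stand-in leaves, so a dilution series may vary two things at once.

Here each dose of mimic could both prime PCO4 and compete with substrate. Preincubation with these mimics can lift its rate to several times the vehicle value, probably through a persistent conformational shift. Your curves might flatten or climb although the peptides inhibit. A lone five-minute sample could obscure matters further, since fast reactions may have left their linear range by then.

Please build the curves with mimic in the substrate mix, so that both reach PCO4 together, and treat preincubation as its own experiment. We suggest a pilot with the four mimics at 200 µM, an unrelated peptide and vehicle, using 20 µM substrate. Run those six in both orders, quenching at 0, 0.5, 1, 1.5, 2 and 5 minutes. That makes 72 injections per replicate, or 216 in triplicate. It should show which mimics inhibit and how long the reactions stay linear. Then book full curves, again with simultaneous addition, for those that fall below their own vehicle rate by more than the control scatter.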